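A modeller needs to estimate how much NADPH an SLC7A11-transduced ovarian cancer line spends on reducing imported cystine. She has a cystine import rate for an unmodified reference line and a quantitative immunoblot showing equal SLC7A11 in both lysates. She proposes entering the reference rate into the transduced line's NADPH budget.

NADPH spent follows uptake, U. Under fixed conditions, U = kfB, where B is total SLC7A11, f is its working surface fraction and k is transport per working molecule. Equal bands therefore give U(transduced)/U(reference) = f(transduced)/f(reference), assuming equal k. Expect a ratio below one even at moderate expression, probably because added SLC7A11 competes with other transporters for its trafficking partner, SLC3A2. Borrowing the rate would then overstate NADPH spending.

Evidence is too sparse to fix that ratio, so measure initial [14C]cystine uptake per cell in both lines, unstressed, and rescale accordingly. A true match will probably need a stronger band.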